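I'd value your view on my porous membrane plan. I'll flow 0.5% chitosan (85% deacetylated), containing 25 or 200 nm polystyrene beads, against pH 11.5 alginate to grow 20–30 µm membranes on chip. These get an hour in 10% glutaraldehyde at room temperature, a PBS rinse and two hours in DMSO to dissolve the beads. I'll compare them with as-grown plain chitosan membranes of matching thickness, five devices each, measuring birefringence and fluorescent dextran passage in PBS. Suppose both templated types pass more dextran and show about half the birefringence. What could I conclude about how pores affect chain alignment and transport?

I notice that the templated membranes receive beads, glutaraldehyde and DMSO, while the plain ones receive none of these, so I need to ask whether the chemistry alone could halve the birefringence.

Ten percent glutaraldehyde is about 1 M. The chitosan feed contains roughly 25 mM amine, and even tenfold concentration during deposition gives only about 0.25 M, against 2 M aldehyde groups with more available from the channel. Diffusion across 25 µm takes seconds, while the reaction proceeds over minutes. An hour should therefore modify the whole thickness extensively. That can disrupt the hydrogen-bonded packing of the aligned chains and change swelling and optical polarizability, so a twofold change is quite plausible. It also alters charge and mesh size, which could move dextran passage either way.

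Could the pores do as much? Simply replacing aligned polymer with empty space would require roughly 50% porosity to halve the signal. Beads could disturb alignment at lower loading, but at equal volume fraction the 25 nm beads have eight times the surface area and about 500 times the number. Similar losses with both sizes would fit a shared chemical treatment at least as well.

I also doubt that bead removal can be assumed. DMSO penetrates quickly, but it is a poor solvent for polystyrene, and any freed chains must escape a crosslinked mesh. Two hours could leave substantial residue, with extra dextran passing through defects around it.

I could conclude only that the complete treatment lowers birefringence and raises permeability. I would expect bead-free membranes to lose a substantial part of that birefringence too. I would add bead-free membranes given identical glutaraldehyde, PBS and DMSO steps, measure birefringence and thickness in PBS after each step, and verify polystyrene removal, for example by Raman spectroscopy. Only differences from that processed control could be assigned to templating.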